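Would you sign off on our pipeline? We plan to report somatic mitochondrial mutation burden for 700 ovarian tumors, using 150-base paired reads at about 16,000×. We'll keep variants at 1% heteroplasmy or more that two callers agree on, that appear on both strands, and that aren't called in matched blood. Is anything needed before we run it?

What catches my eye is that you test millions of mostly normal sites, and count whatever stands out, with no estimate of how often a normal site does so. At that scale, a slight tendency to err can generate more findings than biology does. Crystallographers see this when they screen for bound compounds by flagging departures from an average crystal: mobile protein loops depart from it too, and can swamp the true hits.

Your counterpart is systematic read error. Depth only measures it more precisely, both callers see it, and it can occur on both strands. It can also reach 1.1% in the tumor and 0.9% in blood, and so appear somatic. Your burden could be several times too high.

Calls at 1–5% can contain just such artifacts, recognizable by excess T>G, though their source isn't known. Make your default above 5% in tumor and below 1% in blood. Outside the control region, that set should be mostly heavy-strand C>T and light-strand T>C. Then plot 1–2%, 2–3% and 3–5% separately, treating any crowding near 1% as possible overcounting. Lower the threshold only if every added bin resembles the default set.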